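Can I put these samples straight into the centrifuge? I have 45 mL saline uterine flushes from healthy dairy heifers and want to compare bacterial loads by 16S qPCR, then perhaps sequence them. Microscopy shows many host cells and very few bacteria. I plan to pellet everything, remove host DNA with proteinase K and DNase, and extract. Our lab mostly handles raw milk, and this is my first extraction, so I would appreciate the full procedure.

Yes, spin them as they are. Your colleagues have reason to pretreat raw milk, because its casein forms a clotted pellet with the cells. In a host-depletion workflow, bringing milk to 30 mM EDTA before spinning can give three to four times the signal obtained by treating the pellet afterward. A saline uterine flush contains no casein, so that problem does not arise.

You can proceed in the ordinary order.

1. Set up blanks with unused flushing saline, and carry them through every step.
2. Centrifuge the flushes at 13,000 × g for 20 minutes at 4 °C. Draw off all but 1 mL and resuspend. Transfer to a small tube, spin at 16,000 × g for one minute, and keep the pellet in 100 µL.
3. Add 880 µL of quarter-strength Ringer's solution and 20 µL of proteinase K at 20 mg/mL. Hold at 55 °C for 30 minutes, spin at 5,000 × g for five minutes, and remove the liquid.
4. Digest the exposed DNA with 10 U DNase I in 100 µL of magnesium-containing buffer at 37 °C for 20 minutes. Stop the enzyme by heating at 85 °C for 10 minutes.
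5. Treat with lysozyme and mutanolysin for 30 minutes, then proteinase K for another 30. Bead-beat and purify on a column. Keep both kinds of lysis, since enzymes alone often give poor yields and beads alone underrepresent staphylococci and streptococci.
6. Run 16S qPCR on samples and blanks, including template dilutions to reveal inhibition.
7. If you sequence, use about 20 first-step cycles and 10 for barcoding. Pool replicate reactions if you need more product.

These depletion conditions come from milk work, so try them on a spare flush beside an undepleted aliquot. Total DNA should fall while the bacterial fraction rises. Judge the extraction by how clearly its 16S signal separates from the blanks.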